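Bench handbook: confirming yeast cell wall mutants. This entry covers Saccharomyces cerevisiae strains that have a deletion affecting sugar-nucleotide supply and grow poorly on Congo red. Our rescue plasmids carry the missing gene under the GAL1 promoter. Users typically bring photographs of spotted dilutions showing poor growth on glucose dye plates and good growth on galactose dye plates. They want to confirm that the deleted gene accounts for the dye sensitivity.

1. Transform the mutant with empty vector. Galactose feeds sugar-nucleotide metabolism as well as inducing GAL1, so it might correct the wall defect alone.
2. Spot tenfold dilutions of this strain, the complemented mutant and the vector-carrying wild type on both sugars, with and without dye. Wild type alone cannot reveal suppression of a defect it lacks.
3. Calculate survival as colonies with dye divided by colonies without it, then divide by wild-type survival on the same sugar. This allows for general effects of the medium.
4. Read the empty-vector mutant on galactose first. Credit the gene only with survival above that level, since the sugar could supply the rest.
5. If both mutant strains recover equally, repeat with the native promoter on glucose. Equal recovery leaves complementation undecided.
6. Include raffinose plates, because repressing glucose may also alter the phenotype.
7. Keep these controls even if pathway maps or wall assays suggest no bypass, because either can miss one. The evidence for that warning comes from bacteria and is limited, so check each yeast mutant directly.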